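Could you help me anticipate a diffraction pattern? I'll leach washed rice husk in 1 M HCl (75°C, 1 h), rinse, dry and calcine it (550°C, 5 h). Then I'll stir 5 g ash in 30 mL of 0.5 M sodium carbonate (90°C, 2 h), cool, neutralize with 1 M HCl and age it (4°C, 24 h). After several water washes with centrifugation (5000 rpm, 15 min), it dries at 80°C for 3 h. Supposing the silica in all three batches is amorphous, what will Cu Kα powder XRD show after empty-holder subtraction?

Let's start with what the X-rays respond to. Long-range order gives sharp reflections, while the short-range order in amorphous silica gives a broad halo. Any sharp lines would therefore have to come from something else in our powder.

The obvious candidate is sodium chloride. We add 15 mmol of sodium carbonate, so neutralization makes 30 mmol of salt, about 1.75 g in 60 mL. If the pellet retains roughly 10 mL, drying it unwashed would leave about 0.3 g, enough for clear lines at 31.7°, 45.4° and 56.5° 2θ. But the salt is very soluble and readily leaves the pores. Three washes at roughly fivefold dilution each leave a few milligrams in nearly 5 g, around 0.05%, below routine detection.

Could minerals from the husk survive? The hot acid leach removes most of the potassium and calcium that would form crystalline ash salts, and washing removes most soil grit, so little should remain. The carbonate will dissolve only part of the ash, but undissolved and reprecipitated amorphous silica give nearly the same pattern.

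We should see one broad hump centred near 22° 2θ, spanning roughly 15° to 30°, with no sharp reflections and much the same shape in all three batches. Subtracting the empty holder leaves this hump because it comes from the sample. Crystalline silica would instead have given a narrow cristobalite line near 22° or a quartz line at 26.6°.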